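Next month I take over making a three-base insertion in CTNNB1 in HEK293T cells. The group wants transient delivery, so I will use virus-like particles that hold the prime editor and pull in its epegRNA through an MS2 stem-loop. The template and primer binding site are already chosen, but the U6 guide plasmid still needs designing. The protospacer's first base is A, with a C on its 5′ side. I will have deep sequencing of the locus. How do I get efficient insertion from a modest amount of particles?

I should use the native 20-nucleotide spacer and let it begin with A. My reflex would be to tack on a G for the promoter, but that would create a 21-mer with a mismatched end. For prime editors delivered this way, the price at some targets is a roughly three- to fivefold fall in editing. The number comes from very few sites and shifts with the target, so I want my own comparison.

First, I will write out the 20 bases that end just before the PAM. Next I will design a sibling with G at position one and the other 19 bases untouched. What little evidence exists says it should recover about as much editing. I will also build the habitual 21-mer, so I can see what the extension does at this locus.

Before ordering, I will trace each design from promoter to scaffold. If the design program, the overhang or the vector quietly supplies a G, I will not be testing the spacers I think I am.

The three particle preps must be made and concentrated in parallel under identical conditions. I will give cells a dose series with the same volumes of each prep, replicate every dose, and take genomic DNA 72 hours later. My measure will be reads with the exact insertion and no unintended indel, divided by aligned reads. I will compare only doses short of saturation.

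If nothing edits well, I will pretransfect one set of recipient wells with guide plasmid and another with editor plasmid, 24 hours ahead of the particles, and keep a particles-only set. Rescue by the guide alone would mean that guide is in short supply, while leaving open whether loading, delivery or lifetime is responsible.

The better of the two 20-mers becomes our working construct. I keep the added G only if it comes out ahead by more than my replicates differ.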